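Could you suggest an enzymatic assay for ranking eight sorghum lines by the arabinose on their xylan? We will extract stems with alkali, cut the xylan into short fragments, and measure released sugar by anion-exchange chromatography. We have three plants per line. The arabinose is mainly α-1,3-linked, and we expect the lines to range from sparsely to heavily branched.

Your total will depend on a selective reagent, and your samples may present its target in different arrangements. Whatever arrangement the reagent fails to recognise gets recorded as missing material. Microscopists meet this with oligothiophene dyes, which light up plaques in one inherited prion disease variant but can leave real plaque cores dark in another, possibly because the protein folds differently.

For you, the obvious choice by linkage would be a GH62 arabinofuranosidase, and the variable is branch spacing. Heavily branched lines probably have more side chains next to each other. If those escape, your richest lines will be undercounted most, flattening or even reordering the ranking.

GH62 can indeed leave an arabinose attached when the adjacent xylose bears arabinose or methylglucuronic acid, despite a day with ample enzyme, whereas GH51 can release it. Not every laboratory sees this, so first try your two enzymes on known isolated and adjacent substitutions.

Then digest separate aliquots from each line with GH62 and GH51, starting at 2 μM for 24 hours at 21 °C. Include an undigested blank and an isolated-arabinose control. Extra release by GH51 suggests clustered branches. Base the ranking on GH51, once you have confirmed that it handles both kinds of standard and that the neutral products migrate with linear xylo-oligosaccharides.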